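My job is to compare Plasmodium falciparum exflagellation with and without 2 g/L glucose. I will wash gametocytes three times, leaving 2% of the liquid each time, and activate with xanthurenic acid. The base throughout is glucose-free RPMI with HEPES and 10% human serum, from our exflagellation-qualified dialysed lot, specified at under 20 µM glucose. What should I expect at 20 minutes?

I'm withholding a nutrient while keeping a blood product, and a supplement that restores the nutrient can erase the contrast between arms. That requires it to carry enough. Ordinary serum does, giving about 500 µM glucose at 10%, when the half-maximal requirement is near 100 µM. With that material I would use 0.1%, contributing about 5 µM, since omitting serum altogether makes exflagellation erratic.

This lot, however, contributes under 2 µM at 10%. Three fiftyfold washes reduce the culture's roughly 11 mM glucose to about 0.1 µM. There is no meaningful supply left, and the lot is already qualified to support exflagellation.

I'll run it as written, at 10%, expecting plentiful centres with glucose and essentially none without.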